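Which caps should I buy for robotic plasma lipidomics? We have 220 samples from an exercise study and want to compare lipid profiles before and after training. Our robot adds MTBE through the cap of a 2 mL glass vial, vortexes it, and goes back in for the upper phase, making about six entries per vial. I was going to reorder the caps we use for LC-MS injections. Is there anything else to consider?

**Best answer:** Buy caps with unbacked PTFE discs. Injection caps usually contain PTFE/silicone, and repeated piercing cracks the PTFE face. Vortexed MTBE then reaches the silicone and extracts polysiloxanes that can suppress your lipid signals. Removing the silicone should shrink those peaks roughly a hundredfold, although you should confirm that on your robot with fully pierced and vortexed blanks.

Install a conical needle with a side port too, since blunt tips sometimes core the discs. The holes stay open, so add labeled standards beforehand, keep vials around 4°C, and extract without delay.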